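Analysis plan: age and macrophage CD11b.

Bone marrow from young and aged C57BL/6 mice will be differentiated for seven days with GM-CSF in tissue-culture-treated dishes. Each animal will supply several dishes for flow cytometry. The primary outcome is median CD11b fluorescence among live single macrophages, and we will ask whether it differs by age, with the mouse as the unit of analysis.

Samples qualify for analysis if Accutase exposure stayed at room temperature and ended by ten minutes, with the remaining cells gently scraped and pooled. Warmed or prolonged digests will be excluded, because warm Accutase can depress CD11b staining and the two ages need not lose equal amounts.

Since this limit rests on little replication, companion dishes from both ages will be scraped after 15 minutes in EDTA on ice. We will divide Accutase intensity by EDTA intensity within matched live gates. A ratio below one by more than replicate variation will trigger shorter digestion or EDTA harvesting throughout.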